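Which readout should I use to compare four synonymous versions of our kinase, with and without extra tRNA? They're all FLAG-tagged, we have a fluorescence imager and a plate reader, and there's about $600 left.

Use a quantitative fluorescent anti-FLAG western. All four versions encode the same protein, so their signals are directly comparable, and you can confirm that you're measuring full-length kinase without recloning.

1. Transfect each version with either tRNA plasmid or empty vector in 12-well plates, using about 1 µg total DNA per well. Include 50 ng of a GFP plasmid to spot failed transfections, and run GFP without kinase in both conditions.
2. Harvest at one fixed time between 24 and 48 hours, and run three independent transfections to average out delivery.
3. Load 10 to 20 µg per lane, with each repeat's eight kinase conditions on one gel. Include a twofold dilution series of the strongest sample to check linearity.
4. Probe with anti-FLAG M2 at 1:1,000 and a fluorescent secondary suited to your imager at about 1:10,000, using nitrocellulose or low-fluorescence PVDF.
5. Normalise to total protein and compare each version's fold change with tRNA. Report GFP separately unless it proves flat, since supplying a scarce tRNA can raise even codon-optimised GFP that nearly lacks the matching codon, and dividing by it would understate your effect. If your plate reader does fluorescence, read GFP in unboiled, mild-detergent lysate.

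The budget should cover a secondary, membranes and stain, but will be tight if you also need the primary, so try borrowing that.

A dot blot is cheaper for many tRNA doses once the western shows one clean band. HiBiT tagging is better for very weak expression or small differences, but recloning and reagent could use all your money.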